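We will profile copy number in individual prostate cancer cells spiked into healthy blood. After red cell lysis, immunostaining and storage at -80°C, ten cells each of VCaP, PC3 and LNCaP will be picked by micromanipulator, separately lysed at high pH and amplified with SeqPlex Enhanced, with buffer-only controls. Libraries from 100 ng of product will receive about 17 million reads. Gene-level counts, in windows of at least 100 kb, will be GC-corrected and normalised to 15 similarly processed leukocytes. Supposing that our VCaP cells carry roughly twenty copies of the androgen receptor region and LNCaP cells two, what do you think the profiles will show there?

Each library starts from a single genome, so fragments lost or favoured early in amplification leave errors that 17 million reads cannot remove. Could that hide the androgen receptor difference? Windows of at least 100 kb average over many fragments, while GC correction and similarly processed leukocytes remove much of the reproducible bias. The remaining noise could blur a single-copy change, but even a twofold error is small against a tenfold difference. Twenty templates are also very unlikely to drop out together, and random errors will not recur across ten cells.

VCaP cells should therefore show a strong, consistent amplification over the receptor at Xq12, while LNCaP cells should show no focal gain. Because normalisation reports copy number relative to overall ploidy, two copies in near-tetraploid LNCaP will give a ratio near one against male leukocytes. VCaP should sit roughly tenfold or somewhat more above that, about three to four log2 units. Peak heights will vary and an occasional cell may amplify poorly, but the two lines should separate clearly.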